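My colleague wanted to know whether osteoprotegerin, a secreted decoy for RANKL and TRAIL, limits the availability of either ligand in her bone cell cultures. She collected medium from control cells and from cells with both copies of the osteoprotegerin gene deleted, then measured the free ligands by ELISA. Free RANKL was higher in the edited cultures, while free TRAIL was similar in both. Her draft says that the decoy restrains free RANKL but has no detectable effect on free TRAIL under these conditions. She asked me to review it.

Her reading is sound. An unchanged ligand can mislead when a decoy is blocked with an antibody, because the receptor remains present and the antibody may dislodge one ligand while leaving another attached. Such experiments need a displacement test on preformed complexes for each ligand. Her cells lack the gene, so there is no osteoprotegerin to keep holding TRAIL. That test is unnecessary, and she can finish with the ordinary steps.

1. Confirm from the cell line's validation records that osteoprotegerin protein is absent from the medium.
2. Confirm that each ELISA measures free ligand. Adding excess recombinant osteoprotegerin to a standard should drive the signal toward background. The expected free fraction is about Kd / (Kd + R), where Kd is the dissociation constant and R is the molar concentration of receptor sites.
3. Subtract the blanks and convert the signals to concentrations, checking that both ligands lie within the quantifiable range of their standard curves.
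4. Make sure that collection time, medium volume and viable cell number are comparable between genotypes.
5. Average the technical replicates, then compare genotypes using independent cultures. Report the difference and its confidence interval for each ligand, so readers can see how large a change in TRAIL remains compatible with the data.
6. Interpret each ligand separately. Higher free RANKL supports sequestration by the decoy, although it does not give the size of the bound pool, since production and turnover also affect the level. Unchanged free TRAIL means that removing the decoy made no detectable difference to its availability. Little may have been bound, or the extra free ligand may be removed quickly.

Her sentence already stays within these limits. With the routine checks in order, I recommend keeping it as written.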